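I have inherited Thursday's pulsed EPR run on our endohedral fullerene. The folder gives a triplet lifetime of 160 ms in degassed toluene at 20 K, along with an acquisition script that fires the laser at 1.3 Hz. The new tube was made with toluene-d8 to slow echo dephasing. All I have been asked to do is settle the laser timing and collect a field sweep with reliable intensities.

My first thought was that a molecule without hydrogen should keep its lifetime. But 160 ms means only about six decays per second, and the surrounding glass can account for one or so of those. Deuterating it could remove enough to matter.

I will pencil in a factor of 1.3 to 1.4, so roughly 210 to 225 ms. That is a thinly supported guess which I must test on this tube. Survival between flashes is exp[−1/(fτ)], so the script could leave 3% where it used to leave under 1%. Staying below 1% requires f ≤ 1/(4.6τ), just under 1 Hz.

The first job on Thursday is therefore a scan of echo intensity against flash delay, at 0.5 Hz and out to 1.5 s. I will fit the initial polarization loss separately and take τ from the thermalized, absorptive decay, provided thermalization is much faster. Then I will reset the rate and verify that halving it preserves both τ and the signal per shot. The new lifetime goes in the folder labelled "toluene-d8, 20 K".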